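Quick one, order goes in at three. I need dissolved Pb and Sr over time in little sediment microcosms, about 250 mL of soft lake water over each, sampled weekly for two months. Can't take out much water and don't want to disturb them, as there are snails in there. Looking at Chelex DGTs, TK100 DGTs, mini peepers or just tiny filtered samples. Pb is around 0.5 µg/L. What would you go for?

Go for tiny filtered samples. ICP-MS handles 0.5 µg/L Pb comfortably if your blanks are clean, and Sr will be easy. Taking 2 mL weekly removes only about 18 mL overall, or 7% of the water.

A standard DGT clears Pb from roughly 20 mL a day, so a week's deployment would disturb what you're measuring. Chelex is also poor for Sr. TK100 releases protons as it binds cations, so it could acidify 250 mL of soft water, stressing the snails and freeing Pb from the sediment. Mini peepers are worth having if you want porewater, but inserting them disturbs the sediment.

Order 13 mm, 0.45 µm PES syringe filters, all-plastic syringes without rubber plungers, small polypropylene tubes and ultrapure nitric acid, with a third extra for blanks and tests. Rinse the filters with dilute acid and then ultrapure water, and push air through. Draw from a fixed depth, discard the first 0.5 mL and acidify the rest immediately to 1 to 2%. Check that your lab can run 1.5 mL, or dilute twofold.

Before starting, filter some spare lake water of known dissolved Pb this way, since small volumes can lose Pb to the membrane. If recovery is poor, centrifuge instead. Include a filter blank each week, aiming below 0.05 µg/L.

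Weigh the microcosms and replace evaporation with ultrapure water, or it will look like release from the sediment.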